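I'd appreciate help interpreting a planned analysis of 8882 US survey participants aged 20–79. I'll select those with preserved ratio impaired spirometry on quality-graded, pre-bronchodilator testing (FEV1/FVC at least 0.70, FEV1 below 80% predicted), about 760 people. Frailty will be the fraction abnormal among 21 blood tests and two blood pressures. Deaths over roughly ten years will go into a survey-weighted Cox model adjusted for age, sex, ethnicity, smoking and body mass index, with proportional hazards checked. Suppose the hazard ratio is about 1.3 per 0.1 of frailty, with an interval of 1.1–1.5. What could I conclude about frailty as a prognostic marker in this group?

Spirometry here decides who enters the analysis, while frailty and death are measured separately from it. Because the normal FEV1/FVC ratio falls with age, fixed cut-offs will admit some younger people with mild obstruction and sort some borderline older people differently from age-specific limits. To manufacture your association, that sorting would have to link abnormal blood results to death among those selected. The obvious link is age, which you adjust for, and everyone being compared meets the same conventional definition. The cut-offs therefore affect whom the result describes, but are unlikely to explain it.

You could conclude that laboratory frailty is a prognostic marker for all-cause mortality in US adults with this pre-bronchodilator pattern. Each 0.1 increase, about two or three more abnormal items out of 23, goes with a roughly 30% higher hazard of death, plausibly 10% to 50%, independently of age, sex, ethnicity, smoking and body mass index. A difference of 0.2 corresponds to about 1.7 times the hazard. This is a prognostic association, and it does not require frailty to be the cause of those deaths.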